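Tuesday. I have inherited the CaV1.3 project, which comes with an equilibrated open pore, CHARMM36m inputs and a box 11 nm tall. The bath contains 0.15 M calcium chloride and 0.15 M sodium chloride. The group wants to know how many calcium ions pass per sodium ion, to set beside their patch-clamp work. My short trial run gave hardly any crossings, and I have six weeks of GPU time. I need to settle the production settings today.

The usual move is to turn up the field and collect more crossings, but that changes the ratio I am measuring. A preference of tens to one near 100 mV can disappear by 200 mV. Calcium wins by sitting in the filter and blocking sodium, and another 100 mV supplies about 10 kJ/mol per elementary charge. That might weaken the block or help sodium slip past, though the mechanism is unsettled.

First I will scale the charges of ions and charged side chains, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. I will start the scaling factor f at 0.87, tune it against experimental conductance near 100 mV, and validate it on unfitted cations or mutants.

The effective voltage is V = fELz, with E the input field and Lz the box height. If f stays at 0.87, a field of 0.010 V/nm gives me 96 mV. **That is about as high as I will go, and extra events must come from longer runs and replicates.** At a few calcium crossings per microsecond, I need tens of microseconds. Any higher-voltage series gets its own ratio, and I will compare ratios only at matched V. A straight single-salt current–voltage line would not excuse me, since it never tests competition.

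At each voltage I will check the block by comparing filter occupancy and sodium conductance with and without calcium. Conductance is Nq/(tV), for N crossings in time t and unscaled charge q.

I will report raw counts and a 95% interval, since a handful of sodium events leaves a roughly tenfold range.

Finally, my free-energy cross-check must include the incoming third ion, or I will overestimate the calcium barrier. The estimate exp(ΔΔG‡/RT) ignores the field and other pathways, so I will not expect it to match my counts.

The evidence for this voltage limit is narrow, so spare time goes to a lower-voltage check.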